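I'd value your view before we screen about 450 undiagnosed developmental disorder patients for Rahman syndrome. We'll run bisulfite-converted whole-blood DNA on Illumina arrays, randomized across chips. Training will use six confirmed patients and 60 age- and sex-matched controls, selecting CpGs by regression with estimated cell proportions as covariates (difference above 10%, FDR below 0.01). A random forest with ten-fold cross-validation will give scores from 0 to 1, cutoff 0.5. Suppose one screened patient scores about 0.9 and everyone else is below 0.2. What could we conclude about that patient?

A blood cell in Rahman syndrome descends from progenitors that have always carried a frameshifted linker histone H1.4, and it inherits their altered methylation. After collection, it may cool, wait and change its transcription, but CpG methylation remains largely stable through routine handling. The state of interest should therefore survive to measurement.

An unusual mixture of leukocytes could shift the signal without the syndrome. However, the CpGs were selected for differences above 10% after adjustment for cell proportions, so ordinary variation is unlikely to move enough of them together to give 0.9. Chip randomization similarly makes a batch explanation unlikely.

The more relevant risk is that another chromatin disorder could produce overlapping changes, since training used only six cases and no stated disease controls. Cross-validation would also be optimistic if CpG selection preceded it. Yet about 449 independent patients with varied developmental disorders scored below 0.2, which shows that the classifier is not responding to developmental disorder in general. A rare mimic remains possible, but the wide separation favours a true match.

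This patient carries a Rahman-like methylation signature and most likely has Rahman syndrome, although 0.9 is not a calibrated 90% probability. The diagnosis should be confirmed by clinical review and sequencing of H1-4 (HIST1H1E), looking for a heterozygous frameshift in the C-terminal tail, with parental testing to establish whether it arose de novo. If none is found, the profile should be compared with other chromatin disorder signatures.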